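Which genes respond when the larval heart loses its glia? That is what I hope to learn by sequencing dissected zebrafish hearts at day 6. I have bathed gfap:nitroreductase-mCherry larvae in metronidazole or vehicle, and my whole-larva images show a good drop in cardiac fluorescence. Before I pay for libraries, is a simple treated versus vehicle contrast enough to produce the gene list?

That list would mix responses to cardiac glial loss with responses to nervous system damage. The gfap driver also labels central glia, your bath exposes them, and no statistical adjustment can separate the two effects in those samples.

Prepare new larvae by injecting metronidazole or vehicle into the caudal vein during days 3 to 5. Pilot for the lowest exposure that depletes the heart. This route can reduce cardiac signal without detectable retinal loss. Whole-body dilution makes the dose look useless, but the heart meets the bolus before it spreads, and what later enters nervous tissue may be too little to ablate. That explanation remains unmeasured.

On day 6, calculate 1 − treated mean / vehicle mean from background-subtracted mCherry in both heart and retina. Evidence for sparing is thin, so require a retinal confidence interval that excludes unacceptable loss, and examine the brain directly. Then sequence, including injected nontransgenic siblings to identify responses to the drug itself. Check your key genes after laser ablation of cardiac glia, against its own control.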